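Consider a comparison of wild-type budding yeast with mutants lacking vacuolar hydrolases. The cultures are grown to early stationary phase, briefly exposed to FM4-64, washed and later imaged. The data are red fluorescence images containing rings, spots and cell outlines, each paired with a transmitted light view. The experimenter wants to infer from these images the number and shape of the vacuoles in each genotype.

Dye starts in the plasma membrane and passes through endosomes to the vacuole. At chase time t, therefore:

Total signal = surface(t) + endosomal(t) + vacuolar(t).

Red fluorescence identifies vacuoles only when the last term dominates, and the wait for that depends on transport speed. In log phase, 0.5 hours suffices. Early stationary cells deliver dye far more slowly, so wild type needs about 3 hours.

Speed also depends on genotype. At this age, pep4Δ and atg15Δ cells often retain substantial surface and punctate signal after 3 hours. Thus, at equal t, strains with identical vacuoles can look different, with travelling dye mimicking fragmentation.

It follows that t must be chosen per strain:

1. Sample chases of 3, 4 and 5 hours.
2. Count cells with rims confirmed by transmitted light, and cells with surface or punctate dye.
3. Take the shortest reliable chase, staggering pulses so that culture ages match at imaging.

The delays are known only qualitatively, and waiting longer may not succeed. In that case, locate vacuoles independently and report the incompletely labelled fraction.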